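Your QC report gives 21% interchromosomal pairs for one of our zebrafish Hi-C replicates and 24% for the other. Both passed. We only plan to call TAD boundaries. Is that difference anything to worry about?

No, 21% and 24% are both reasonable for zebrafish Hi-C, and a gap of three percentage points is ordinary variation between preparations. TAD boundaries are called from contacts within chromosomes, so the practical effect is only about 4% fewer of those contacts at equal depth.

You can go ahead with both replicates:

- Balance each matrix and calculate insulation scores, for example with cooltools. Bins of 20 to 25 kb with windows of 100 to 250 kb are a sensible start. Move to 40 or 50 kb bins if the maps look sparse.

- Compare the replicates at similar depth. Their insulation tracks should look alike, with most strong boundaries agreeing within a bin or two. Weak boundaries often differ even between good replicates.

- Merge the replicates and rebalance for your final calls, marking boundaries supported by both as your most confident set.

One thing to watch in zebrafish is that assembly errors and strain differences from the reference can resemble boundaries. If a boundary matters to your conclusions, look at it on the contact map and check that it doesn't sit on an assembly gap or a poorly mapped repeat.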